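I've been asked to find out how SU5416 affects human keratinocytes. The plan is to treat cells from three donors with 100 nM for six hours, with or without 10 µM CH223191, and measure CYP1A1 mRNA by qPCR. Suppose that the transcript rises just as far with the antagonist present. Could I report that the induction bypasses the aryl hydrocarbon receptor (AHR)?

My whole conclusion would rest on a blocker that I haven't seen work against this ligand. An antagonist can stop one activator of a receptor and miss another, so a surviving response has two readings: the receptor wasn't needed, or it was never shut off. A hundredfold excess doesn't choose between them, since it says nothing about potency. I could end up announcing a new route to CYP1A1 that is only the familiar one.

I have a specific reason for doubt. In short hepatoma reporter assays, SU5416 at this dose can read almost as high with 10 µM CH223191 as without, yet it requires AHR and its partner ARNT. The cause is unknown and other labs' results are mixed, so for keratinocytes this is only a suspicion.

I'll check by titrating SU5416, down to below its EC50, with and without antagonist, and including 1 nM TCDD as a blockade control. Inhibition only at low doses would suggest competition, and little shift anywhere, with TCDD inhibited, would suggest selectivity. If blockade is weak, I'll knock out AHR and see whether induction survives before I write "independent".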